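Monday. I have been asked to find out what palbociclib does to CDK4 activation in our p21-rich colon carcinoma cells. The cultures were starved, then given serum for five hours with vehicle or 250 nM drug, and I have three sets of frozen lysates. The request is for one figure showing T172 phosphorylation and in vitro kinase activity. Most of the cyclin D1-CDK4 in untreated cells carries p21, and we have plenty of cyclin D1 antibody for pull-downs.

Cyclin D1 antibody captures both p21-bound and p21-free CDK4. Palbociclib apparently leaves the active kinase p21-free, and it washes off the beads, so untreated composition predicts little. I'll confirm inhibition by lysate phospho-pRb/total pRb, then split each sample between cyclin D1 and p21 pull-downs, measuring phospho-T172/total CDK4, activity per CDK4 and recovery. I expect phosphorylation and activity to hold with cyclin D1 and fall with p21, so the figure needs both. Since redistribution is only inferred, I'll deplete p21 and check that cyclin D1 still brings down active kinase from the supernatant.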